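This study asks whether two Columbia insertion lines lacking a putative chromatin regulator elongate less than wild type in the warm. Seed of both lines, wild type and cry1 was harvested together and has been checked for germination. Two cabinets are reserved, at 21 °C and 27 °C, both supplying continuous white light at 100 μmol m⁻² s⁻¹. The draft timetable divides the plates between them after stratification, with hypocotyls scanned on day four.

All plates will spend four days at 21 °C before half move to 27 °C for four more. At this intensity, the draft timetable would leave wild type barely responding, so a defect would be hard to detect. After cool pre-growth, warm hypocotyls should reach three to four times control length.

Intensity, schedule and day length will be revised only together. Warming from germination would require about 10 μmol m⁻² s⁻¹ in continuous light or long days, although 8-hour days permit a strong response even at 150.

We will measure at least 30 seedlings per group in three biological replicates and calculate 100 × (L27 − L21)/L21 from mean lengths. Each mutant's increase will be divided by wild type's and reported beside absolute lengths, since tall controls lower percentages.

We expect cry1's percent response to fall below wild type's after pre-growth, as in dim light, whereas the draft timetable would put it well above. These expectations have limited support, so we will first pilot both genotypes at several intensities in our cabinets.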